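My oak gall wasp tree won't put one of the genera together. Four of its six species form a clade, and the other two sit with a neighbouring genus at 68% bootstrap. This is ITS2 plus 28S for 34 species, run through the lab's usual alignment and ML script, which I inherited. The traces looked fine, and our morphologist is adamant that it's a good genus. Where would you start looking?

I'd start with the alignment and what the script does to it. A 68% bootstrap is weak evidence against the genus, and my best bet is that a few doubtful ITS2 columns are tipping a poorly resolved branch. I'd work through the possibilities in this order.

1. The alignment or settings may be unsuitable. Open the file that actually goes into ML and look at the two strays for misaligned blocks, reversed sequences, heavy trimming or a missing gene. Realign each marker with MAFFT E-INS-i or Q-INS-i, then run IQ-TREE partitioned by marker, with model selection and 1,000 standard bootstraps. Try it with and without the ambiguous regions. If the placement changes, it is too alignment-dependent to trust.

2. A sequence may be mislabelled or wrongly concatenated, which clean traces won't reveal. Build separate ITS2 and 28S trees and BLAST both strays. Strong disagreement between these linked markers, or near identity to another sample in the batch, calls for checking the voucher and extracting again. This matters especially for larvae, since galls also house inquilines.

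3. The markers may have too little signal. Find the best tree with all six species constrained together and compare it with the unconstrained tree using the AU test in IQ-TREE, with 10,000 replicates. If it isn't rejected, your data don't contradict your morphologist. If the strays have long branches, also try closer outgroups.

4. The genus may really not be monophyletic. That is common in oak gall wasps, with Andricus and Dryocosmus being familiar examples. Ask your morphologist whether the defining characters are uniquely derived, and whether the same generation was compared throughout, since sexual and asexual forms can look very different.

If the split survives, sequence a second specimen of each stray and add long-wavelength opsin plus COI or cytochrome b, bearing in mind that mitochondria can cross species boundaries in this group. Include the type species of both genera, because their positions determine where the names belong.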